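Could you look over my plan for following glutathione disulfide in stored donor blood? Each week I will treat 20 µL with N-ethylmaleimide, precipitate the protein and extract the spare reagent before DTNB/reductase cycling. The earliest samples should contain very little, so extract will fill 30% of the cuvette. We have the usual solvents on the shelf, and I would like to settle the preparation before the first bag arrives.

Most people would reach for dichloromethane, but with so much extract it costs about half the rate, probably because dissolved solvent inhibits the reductase. Chloroform and ethyl acetate cost more, and matched standards cannot recover lost sensitivity.

Use 1-octanol instead. Shake the acid supernatant with five volumes for two minutes, centrifuge and discard the top layer, doing this three times altogether. Neutralize and assay without evaporation. Expect to keep about 95% of the rate. Because the evidence is limited, confirm this by running a fully processed standard beside one in plain buffer.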